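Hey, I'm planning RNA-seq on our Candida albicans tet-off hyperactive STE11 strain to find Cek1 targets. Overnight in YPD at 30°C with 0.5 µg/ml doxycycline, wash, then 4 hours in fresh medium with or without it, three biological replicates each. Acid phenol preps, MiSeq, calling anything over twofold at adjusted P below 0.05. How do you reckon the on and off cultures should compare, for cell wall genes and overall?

Washing out the doxycycline turns the allele on, and four hours should be enough for Ste11 to accumulate and drive Hst7, Cek1 and downstream transcription, including Cph1 targets.

Only the off cultures keep the drug, so I did wonder whether its removal could create hits. But 0.5 µg/ml is about 1 µM, and its effects on Candida, such as iron chelation and mitochondrial stress, generally need tens of µg/ml or more. In rich YPD, with both arms sharing the overnight exposure, it is unlikely to move much past your twofold cutoff. I'd read the differences as the response to Ste11.

Overall, I'd expect the replicates to cluster by condition, with most genes unchanged and a distinct set, roughly tens to a few hundred, shifting mainly upward in the on cultures. STE11 itself should rise clearly, along with some mating and filamentation genes. Cell wall genes should be enriched among your candidate Cek1 targets and mostly higher with the allele on, especially those for wall remodelling enzymes, adhesins and other GPI-anchored proteins.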